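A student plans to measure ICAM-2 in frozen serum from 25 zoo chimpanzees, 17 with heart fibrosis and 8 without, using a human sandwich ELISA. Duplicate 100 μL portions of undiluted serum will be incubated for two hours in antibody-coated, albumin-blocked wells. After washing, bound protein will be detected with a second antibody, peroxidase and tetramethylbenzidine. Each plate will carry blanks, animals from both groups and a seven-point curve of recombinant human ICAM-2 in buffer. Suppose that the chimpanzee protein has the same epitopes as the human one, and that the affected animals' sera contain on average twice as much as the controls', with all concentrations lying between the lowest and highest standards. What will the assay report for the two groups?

Let's start with what differs between a standard well and a sample well. One holds recombinant human protein in buffer, and the other holds chimpanzee protein in whole serum. We are given identical epitopes and concentrations within the curve, and the wash before detection guards against a hook effect, so the main difference left is the serum itself.

Undiluted serum is more viscous than buffer, and its proteins, including complement, can hinder capture. Suppose we recover only 70% of the signal expected from the standards. True concentrations of 2 and 1 then read as about 1.4 and 0.7, and the ratio survives. But would the loss really cancel? It does if it is roughly proportional and similar between groups. To erase the difference, recovery in affected animals would have to be half that in controls. We are comparing the same fluid from the same species on shared plates, and nothing about heart fibrosis suggests such a large, selective loss. Some departure from proportionality could shift the ratio modestly.

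An added signal would not cancel. If some animals have antibodies that bridge the capture and detection antibodies, we get false signal that the blanks cannot reveal. A background equal to the true control concentration would turn 2:1 into 3:2. However, strong interference of this kind usually affects occasional individuals, so we would expect an odd high value more readily than a shift across either group.

We should therefore expect the assay to report about twice as much ICAM-2, on average, in the 17 affected animals as in the 8 controls. The absolute concentrations may be somewhat biased by calibration in buffer, and spike recovery and a dilution series would be worthwhile if those values are to be quoted, but the comparison should hold as planned.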